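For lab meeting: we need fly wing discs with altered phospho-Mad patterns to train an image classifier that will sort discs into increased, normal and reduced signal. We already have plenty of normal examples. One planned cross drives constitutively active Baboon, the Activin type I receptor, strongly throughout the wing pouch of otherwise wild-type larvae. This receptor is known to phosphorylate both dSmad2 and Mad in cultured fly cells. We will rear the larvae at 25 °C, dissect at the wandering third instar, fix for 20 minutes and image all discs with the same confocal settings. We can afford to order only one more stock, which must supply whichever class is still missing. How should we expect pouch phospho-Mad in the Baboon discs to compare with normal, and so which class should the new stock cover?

My first thought is that phospho-Mad should rise, because active Baboon can phosphorylate Mad. That would leave the reduced class to buy. But the culture result shows only that the reaction is possible, whereas a wing pouch already has strong phospho-Mad, driven by Dpp through Thickveins. I need the net effect on that existing signal.

How much would Baboon add? These larvae have normal dSmad2, its preferred substrate, which should compete with Mad for the receptor. Strong expression might overcome that competition, but I can't assume a large direct contribution.

Could it take signal away? Baboon and Thickveins share the type II receptor Punt, so abundant Baboon could tie up Punt in complexes that phosphorylate Mad poorly. Sustained dSmad2 activity might also alter expression of BMP pathway components. Cultured cells without added Dpp would have little BMP signal to lose, so they could show a gain while the same receptor causes a net loss in the pouch. This interference is my inference, but strong expression throughout the pouch favors it.

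I doubt the handling would reverse the result. Matched fixation and confocal settings keep intensities comparable, and rearing at 25 °C should give ample driver activity. Baboon may enlarge the pouch, but size alone wouldn't make the central stripes brighter.

On balance, I expect reduced pouch phospho-Mad, most visibly in those stripes. I'm only moderately confident, with little change being the main alternative. Either outcome leaves the increased class empty, so I would use the order for increased signal, choosing UAS-activated Thickveins. Since we get only one purchase, I would first stain a few Baboon discs alongside driver-only controls to confirm the direction.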